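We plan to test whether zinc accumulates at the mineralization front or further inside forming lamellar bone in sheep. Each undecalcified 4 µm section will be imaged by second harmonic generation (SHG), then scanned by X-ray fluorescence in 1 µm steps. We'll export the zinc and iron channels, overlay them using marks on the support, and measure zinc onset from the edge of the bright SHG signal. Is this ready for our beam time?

My concern is your zero point. You are locating one constituent's boundary with a signal produced by a different constituent. If the two end in different places, the gap enters every distance as a bias, and its reproducibility makes it look like biology.

SHG reports ordered collagen, which is laid down ahead of mineral. Your zero could therefore sit roughly 8 µm outside the true front. Zinc that simply follows mineral would appear to start some way inside the bone, and you might infer delayed uptake.

A strong signal at the edge is no assurance that you have reached bone. In sections like yours, expect unmineralized deep osteoid to be brighter than the mature tissue, for all its scarcity of fibrils. Mineral may be attenuating the SHG, although that is unproven and the brightness ordering itself has had little replication.

Fortunately, you are already scanning the same section. Make sure the scan also captures calcium, and phosphorus if the instrument allows. Set the SHG gain on the osteoid, and refine the overlay by matching osteocyte lacunae. Iron will help you recognize marrow, but zinc can't define the front when its position is your question. Treat the bordering band with SHG and little calcium as provisional deep osteoid, and measure zinc onset against the calcium profile at each site, since the band varies too much for a fixed correction.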